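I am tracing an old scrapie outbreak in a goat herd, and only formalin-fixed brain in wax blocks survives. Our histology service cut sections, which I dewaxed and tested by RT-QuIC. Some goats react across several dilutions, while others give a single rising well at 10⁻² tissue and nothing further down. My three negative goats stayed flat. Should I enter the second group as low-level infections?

Entering them now could put uninfected goats in your outbreak. Dewaxed brain seldom inhibits at 10⁻² or 10⁻³, but negatives sometimes fire there, typically in one well. Not every laboratory sees this, and three controls cannot tell you whether yours does.

Go back to histology first. Ask for recuts, with each block faced using a new blade and sampled using another. For lone wells, run four more and consider all eight together, but recut regardless: random signal may drop out, while microtome contamination can reappear.

Next, titrate strong and weak known positives from 10⁻² to 10⁻⁸ with dozens of identically prepared negative goats, recutting any negatives that react. Commit to whichever single dilution divides them best. Start at 10⁻⁴ tissue (10% homogenate at 1:1,000), although that figure comes from human brain and needs checking in goats.

At that dilution, require two or more of four wells to rise and their four-well average peak fluorescence to exceed the negatives' mean plus five standard deviations. Test this rule on separate known samples. Dilution can lose real cases, so refer goats reacting only when concentrated for immunohistochemistry.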